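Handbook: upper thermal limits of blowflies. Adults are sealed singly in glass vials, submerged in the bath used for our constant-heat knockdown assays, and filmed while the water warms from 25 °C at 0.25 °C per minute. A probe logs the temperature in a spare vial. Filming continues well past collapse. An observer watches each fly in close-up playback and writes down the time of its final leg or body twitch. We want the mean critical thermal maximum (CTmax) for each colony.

The usual approach takes the temperature at last movement, which can run high when software uses a noise threshold from constant-heat assays and mistakes bubbles or flicker for activity after coma. Here a person identified each twitch and no threshold was involved, so proceed as usual.

1. Take each written time as the endpoint, because it marks movement of the fly itself.
2. Read the probe temperature at that time as CTmax, because vials can lag behind the bath.
3. Report colony means, their uncertainty and the endpoint definition, so that others can compare results.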